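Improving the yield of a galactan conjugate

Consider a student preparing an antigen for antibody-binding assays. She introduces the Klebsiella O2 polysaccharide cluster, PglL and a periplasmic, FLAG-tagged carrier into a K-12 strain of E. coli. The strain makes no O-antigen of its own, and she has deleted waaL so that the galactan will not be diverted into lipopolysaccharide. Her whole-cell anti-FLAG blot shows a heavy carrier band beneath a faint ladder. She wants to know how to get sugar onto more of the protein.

A strain that makes no O-antigen can still carry O-antigen genes that weaken the ladder on such a blot. In K-12, a disruption in wbbL blocks the native polymer, but the neighbouring genes survive, and deleting waaL does nothing to them. Their products may compete for precursors or disturb lipid-linked intermediates. Neither the mechanism nor the responsible gene is established.

The effect depends on the system, and some hosts glycosylate efficiently with these genes present. The student should therefore check which genes remain and measure her own conversion. Using an unsaturated exposure, she takes the background-corrected signal of the complete ladder, G, and of the unmodified band, U:

Glycosylated fraction = G/(G+U)

The ladder should react with O2-specific serum and disappear when PglL is omitted. She should also immunostain a ligase-positive strain carrying the cluster, which demonstrates synthesis without guaranteeing transfer.

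If the fraction is low, her most promising move is to delete the five-gene block from wbbH through wbbL. Adjusting induction is tempting, but would leave any interference from this block in place. For PglL with O2 galactan, removing it can turn a mostly bare carrier into a mostly glycosylated one and raise sugar yield by about an order of magnitude. Lambda Red recombination followed by marker excision is suitable. Genes needed for initiation and precursor supply, including wecA, must stay.

She then grows parent and mutant with the same plasmids, adds 1 mM IPTG at an OD600 of 0.6-0.8, and harvests after 10-12 hours at 30 °C. Alongside the fraction, she measures purified conjugate sugar per litre, because making less carrier can improve the fraction without adding product. Pilot yields in the chosen host determine column size. Persistently poor conversion directs attention to glycan supply and the balance of transferase and carrier.

Support for the deletion comes from few systems. It may not help hosts with other native clusters, and could harm a pathway that uses a deleted enzyme.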